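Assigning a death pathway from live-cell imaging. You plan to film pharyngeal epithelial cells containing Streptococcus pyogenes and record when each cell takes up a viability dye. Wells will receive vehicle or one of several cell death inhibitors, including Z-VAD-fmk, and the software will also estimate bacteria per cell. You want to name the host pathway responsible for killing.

**Problem:** Longer survival with Z-VAD-fmk does not identify a host pathway, even at equal bacterial loads. The compound also inhibits purified staphopain A, a Staphylococcus aureus protease that accelerates epithelial death. Whether it hits a streptococcal protease during infection is an open question, so allow for that.

**Action:** Try filming infected normal and caspase-deficient throat cells with no inhibitor, and compare their survival curves. Less death in the deficient cells supports a need for caspases. A glowing caspase reporter shows only activity.

**Decision:** Enter drug rescue as "Z-VAD-fmk-sensitive", and assign a caspase pathway once independent evidence shows it is required.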